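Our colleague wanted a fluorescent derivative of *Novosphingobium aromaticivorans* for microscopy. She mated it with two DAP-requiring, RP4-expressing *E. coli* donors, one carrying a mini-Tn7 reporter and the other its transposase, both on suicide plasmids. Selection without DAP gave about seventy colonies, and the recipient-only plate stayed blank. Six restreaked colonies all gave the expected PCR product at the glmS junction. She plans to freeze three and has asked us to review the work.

Her mating did its job, and she should freeze the three clones.

This three-strain cross needs changing when it supplies too few integrants. It can be erratic in *Novosphingobium*, and in wild-type *Rhodobacter sphaeroides* it can give none, although both donors encode RP4 transfer functions. The remedy in those cases is a fourth strain carrying a conjugal helper plasmid. For *Rhodobacter*, expressing tnsABCD in the recipient beforehand raises recovery further.

Here she needs three isolates and has six verified ones, with dozens more on the plate. The blank control argues against background resistance, and the junction PCR places the cassette at the intended site. Repeating the cross with a helper would only produce more colonies than she can use, while a transposase plasmid would add rounds of introduction and curing.

She can proceed with the ordinary checks. She should confirm that the clones are bright enough under her imaging conditions and compare their growth with the parent in the medium she will use. Her mating protocol can stay as written.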